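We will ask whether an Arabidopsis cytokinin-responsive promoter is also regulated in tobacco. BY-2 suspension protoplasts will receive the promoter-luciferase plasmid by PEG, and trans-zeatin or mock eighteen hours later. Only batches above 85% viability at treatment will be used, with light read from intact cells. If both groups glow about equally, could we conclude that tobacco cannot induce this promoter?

Review: Most readers would worry about dying protoplasts, but your viability threshold covers that. I would question the long interval in which expression is assumed to be idle, since residual activity can obscure the change being sought. In some trypanosome lines, radioactive labelling continues after it has supposedly been stopped, possibly from an internal pool, and hides early protein transport.

Here, luciferase made before treatment could flatten the ratio and suggest a species difference that doesn't exist.

That conclusion would therefore be premature. In Arabidopsis suspension protoplasts, an overnight rest can hide most reporter induction, probably through accumulated enzyme, while native genes still respond. For tobacco this is only a suspicion. Check an endogenous target by qPCR, and compare rests of four, six and eight hours with your eighteen. Start with 200 µM luciferin at six hours and 1 µM trans-zeatin an hour later.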